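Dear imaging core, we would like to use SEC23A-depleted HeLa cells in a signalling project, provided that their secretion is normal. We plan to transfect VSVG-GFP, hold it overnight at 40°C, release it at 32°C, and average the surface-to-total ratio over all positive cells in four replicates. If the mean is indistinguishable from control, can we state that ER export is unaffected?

Your statement would cover every level of demand, while your average mostly samples the easy end. A component needed chiefly for hard work looks unnecessary in such a test. In isolated mouse colon, for example, blocking the peptide substance P leaves nerve firing unchanged during brief inflation but reduces it during long, strong inflation, probably because the brief stimulus releases too little peptide.

Your equivalent of the gentler stimulus is the modestly expressing majority. Those cells will dominate the mean, so you could certify export as normal despite a real loss of capacity.

SEC23A knockdown lowers VSVG transport by only about 10% at low-to-medium expression, but by about 30% at high expression. SEC23B probably compensates until cargo becomes abundant. A flat mean therefore wouldn't support your statement.

Please keep the brightest healthy cells. Within each replicate, define high expression by the top fifth of controls, divide the remainder in two, and use identical limits for the knockdown. Collect at least 50 to 100 cells per class and condition, and report each class. If only the high class is impaired, write that export is reduced under heavy load, leaving the effect on endogenous cargo open.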